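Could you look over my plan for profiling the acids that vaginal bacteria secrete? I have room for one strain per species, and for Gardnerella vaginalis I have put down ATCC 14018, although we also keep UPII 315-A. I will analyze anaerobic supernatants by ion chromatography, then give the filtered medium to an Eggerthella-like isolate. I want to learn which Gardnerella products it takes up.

Choosing the type strain is customary, but here it would erase formate from your profile. ATCC 14018 secretes none detectably, probably because of a premature stop codon in its pyruvate formate-lyase gene. UPII 315-A makes formate, as other Gardnerella do, and your recipient may consume it. Start with that isolate, and let type status break ties only among verified producers.

1. For every donor, list the enzymes behind your target acids and compare their genes across the species. Inspect your strain's reading frames for stops, frameshifts and truncations, since broken genes still give homology hits.
2. Before scaling up, assay triplicate 48-hour cultures and subtract matched uninoculated medium. Healthy growth does not establish secretion.
3. If formate is low, try 10 and 100 mM pyruvate while watching for growth inhibition.
4. Check that the recipient encodes formate dehydrogenase. Compare formate and pH in inoculated and mock-inoculated sterile spent medium after about five days.

Few isolates have been characterized, so measure several before calling your yields typical of the species.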